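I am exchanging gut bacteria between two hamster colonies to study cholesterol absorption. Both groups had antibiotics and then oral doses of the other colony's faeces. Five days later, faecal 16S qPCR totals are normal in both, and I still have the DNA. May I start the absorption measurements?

Not yet, because surviving native bacteria can restore those totals without any engraftment. Sequence recipients alongside both untreated colonies and antibiotics-only controls, looking for donor-specific variants gained and native ones lost. Pilot each direction for four weeks, since one can succeed while the other fails despite antibiotics. Day five may also be too soon. Depleted Jackson mice need about a week to resemble Taconic donors after gavage, against about a day when housed with them. Hamster timings need their own check, and sharing cages is no proven cure for a failed direction.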